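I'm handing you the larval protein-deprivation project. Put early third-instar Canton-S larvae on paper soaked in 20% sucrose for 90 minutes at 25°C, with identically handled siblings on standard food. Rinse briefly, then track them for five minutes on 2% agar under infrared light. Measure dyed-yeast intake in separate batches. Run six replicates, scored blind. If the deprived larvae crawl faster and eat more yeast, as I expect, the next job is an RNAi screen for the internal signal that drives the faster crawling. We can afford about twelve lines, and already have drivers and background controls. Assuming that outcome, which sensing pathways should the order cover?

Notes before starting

Twelve lines would just about cover amino acid sensing, provided missing protein is what makes these larvae faster. I need to decide whether the expected result would establish that.

Developmental stage seems an unlikely explanation, since early third instars are well short of wandering and ninety minutes barely separates the groups. Canton-S stocks differ between laboratories, possibly in foraging behaviour too, but siblings share that background and the screen has its own controls. Rinsing and transfer to bare agar will arouse the animals, though both groups get the same treatment.

The sucrose is harder to dismiss. Twenty percent is about 0.6 molar, well above the osmotic concentration of haemolymph, and the larvae are lying in it with nothing else to drink. They could lose water, take in a sugar load, or feed so little that they become generally hungry. They also lose salts, lipids and anything to burrow into. Any of these might change speed within ninety minutes. Extra yeast intake wouldn't settle it, because wet yeast supplies water and calories too, and even true protein appetite could coexist with crawling driven by something else. Six blind replicates would reproduce that ambiguity faithfully, and I could spend the whole order on the wrong kind of sensor.

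So I'll hold the order for one add-back comparison, run alongside the original groups. It needs sucrose with a complete amino acid mix, matched to the original solution for osmolality and pH, plus an arm on dilute, roughly isotonic sucrose. If amino acids restore normal speed and dilution doesn't, the lines go to GCN2 and ATF4, slimfast and TOR, and downstream insulin signalling. If dilution alone restores it, they go to water and sugar sensing, including ppk28, nanchung and Gr43a. If both help, I'll split the order, and if neither does, AKH, octopamine and NPF become the better bets.

Protein may still be the answer, but I put it at only about even odds, which is too low to buy on.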